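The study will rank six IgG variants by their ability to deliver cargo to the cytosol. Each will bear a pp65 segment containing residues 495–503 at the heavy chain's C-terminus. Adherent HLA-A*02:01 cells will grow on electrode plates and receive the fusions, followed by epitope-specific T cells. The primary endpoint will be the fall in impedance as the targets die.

**Eligible constructs.** Only fusions carrying pp65 480–516 will enter the ranking. A 480–503 fusion loads MHC-I at the cell surface and provokes killing without delivery, and impedance records cell death identically for both routes. The 13-residue native tail eliminates the outside contribution and preserves killing after delivery. Abbreviated tails will not be accepted, since display is lost below roughly seven residues.

**Qualification.** Because the carriers are new, matched cells will receive 4 µM fusion, unfused carrier or minimal peptide for 3 hours at 4 °C, followed by cold peptide–MHC staining. A failed peptide control will prompt troubleshooting. Fusion staining above carrier will prompt a change of tail.

**Primary comparison.** Each qualifying fusion will run beside an escape-deficient counterpart on the electrode plates, at 37 °C and the study dose, because T cells can sense loading that staining overlooks.

**Decision rules.** Killing in both arms will send a construct for redesign. Killing in neither will trigger work on delivery and processing. We will rank the variants that produce killing only in the escape-competent arm.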